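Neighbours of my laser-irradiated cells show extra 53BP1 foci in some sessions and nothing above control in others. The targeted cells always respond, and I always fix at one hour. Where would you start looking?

I'd start with the state of the cultures, especially local confluence. Reliable foci in the targets show that the laser and staining work, though not that the dose is constant.

1. Cell contact may vary, and gap junction signalling depends on it. Standardise seeding density, days since plating and passage range, and score touching and non-touching neighbours separately.
2. Background may be hiding a small effect. Replication stress produces 53BP1 foci and G1 nuclear bodies, so check whether controls run higher in negative sessions. A short EdU pulse lets you score S phase cells separately.
3. Medium and stage conditions may differ. Use one serum lot, a fixed volume and time since feeding, and stable temperature and pH. Don't change medium after irradiation. Even carrying the dish may weaken the response by stirring away signals released near the cells. That is uncertain for laser targeting, so compare dishes left still on the warm stage with moved ones, each with controls.
4. Dose or stray light may drift while the target response stays saturated. Measure power at the objective, and fix the target number, imaging exposure and any Hoechst or BrdU sensitisation.

The quickest check is to compare density and control foci in your existing images from good and bad sessions. Then run sparse and confluent dishes on one day, each with a mock-targeted control, and score blind. Also fire at a cell-free spot, since foci nearby would suggest stray light or medium photochemistry.

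If it still varies, fix at 30 minutes, one, three and six hours, as one hour may catch only the start of the response.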